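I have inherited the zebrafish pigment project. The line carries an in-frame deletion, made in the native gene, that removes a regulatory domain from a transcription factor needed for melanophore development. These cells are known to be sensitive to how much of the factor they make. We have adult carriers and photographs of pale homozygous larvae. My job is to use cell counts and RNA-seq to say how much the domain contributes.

My first thought is to incross carriers, but matching gene copies need not match protein. If this domain helps repress its own gene, homozygotes could make two or three times as much weakened factor. Even pale larvae might be partly rescued.

I will therefore obtain a null line now and cross Δ/+ with +/−, where Δ is the deletion, alongside the incross. I also need null larvae for background staining.

Before sequencing, I will stain stage-matched cells for flow cytometry with an antibody against a retained region. Geometric mean fluorescence gives R = (mutant − null)/(wild type − null). Whichever of Δ/Δ and Δ/− lies nearest one becomes my main comparison with wild type. If homozygotes have double the protein or more, that will probably be Δ/−.

I will count melanophores in both, with +/− siblings controlling for reduced dosage. Less protein and fewer cells in Δ/−, with nearly normal +/− fish, would support compensation.

This reasoning rests on one mouse factor, and the feedback is inferred. If my staining shows unchanged protein, homozygotes will do.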